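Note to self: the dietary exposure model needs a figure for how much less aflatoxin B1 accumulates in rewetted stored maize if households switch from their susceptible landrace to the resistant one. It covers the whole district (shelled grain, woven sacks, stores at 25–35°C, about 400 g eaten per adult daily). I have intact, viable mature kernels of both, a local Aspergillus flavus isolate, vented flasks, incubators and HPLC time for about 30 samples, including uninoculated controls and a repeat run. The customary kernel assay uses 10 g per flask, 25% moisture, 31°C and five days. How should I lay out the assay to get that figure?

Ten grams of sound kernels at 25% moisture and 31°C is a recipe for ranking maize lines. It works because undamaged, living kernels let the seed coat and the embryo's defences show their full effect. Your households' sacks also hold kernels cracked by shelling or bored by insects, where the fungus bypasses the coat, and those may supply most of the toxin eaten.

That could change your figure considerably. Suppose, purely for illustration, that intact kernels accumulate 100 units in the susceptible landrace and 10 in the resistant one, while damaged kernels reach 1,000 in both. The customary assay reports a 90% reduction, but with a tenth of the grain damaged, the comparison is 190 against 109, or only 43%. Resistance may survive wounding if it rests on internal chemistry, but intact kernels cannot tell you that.

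The recipe also fixes the temperature, while your stores run from 25 to 35°C. Does even sound grain keep the same advantage across that range? Heat acts on the living kernel as well as on the fungus, so its effect need not cancel in a ratio between landraces. Argument cannot say whether the gap widens or closes. Experimental evidence, though thin, is that a landrace strongly resistant at 31°C can become as contaminated as a susceptible one at 35°C. Thirty samples cannot cover both damage and heat well, and I would test heat first, since it reaches every kernel in a hot store.

Run both landraces intact at 25, 31 and 35°C concurrently, with duplicate flasks in each of two independent runs, keeping 10 g, 25% moisture and five days. That makes 24 samples, and one uninoculated flask per landrace per run brings it to 28. Give the model the concentrations and reduction at each temperature, with their uncertainty, to be weighted by the time stores spend near each. State that the figures apply to undamaged grain.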